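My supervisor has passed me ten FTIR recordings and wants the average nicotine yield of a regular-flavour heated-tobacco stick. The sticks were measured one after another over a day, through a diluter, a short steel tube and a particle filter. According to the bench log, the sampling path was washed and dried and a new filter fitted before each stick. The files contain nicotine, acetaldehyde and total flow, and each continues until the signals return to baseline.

Averaging the whole series is the standard move, and it goes wrong when heated-tobacco sticks share an increasingly coated sampling path. The residue can trap nicotine, so successive peaks shrink and fall behind the volatile gases. In that situation I would trust only the earliest sticks after cleaning.

This log, however, records a wash and a new filter before every stick. Nothing had the chance to build up from one to the next, and the tenth is as much a first stick as the first. I have no reason to cut the series short, so I'm using all ten.

For each file I'll subtract the background, integrate nicotine mass concentration to the end of its tail, and multiply by total diluted flow referred to the same temperature and pressure. Then I'll take the ordinary mean and standard deviation.

My supervisor will get those two figures, labelled as online FTIR yields, together with the number of sticks, the puffing conditions and a sentence describing the cleaning routine.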